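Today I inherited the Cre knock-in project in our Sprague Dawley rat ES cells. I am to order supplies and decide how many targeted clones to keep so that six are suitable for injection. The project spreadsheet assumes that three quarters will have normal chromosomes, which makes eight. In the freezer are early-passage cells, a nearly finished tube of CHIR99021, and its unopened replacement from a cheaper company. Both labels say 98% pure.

Eight is justified only if the old euploidy rate survives the change of company. Similarly labelled CHIR99021 products can differ enough to double aneuploidy, or worse, in three passages. Early-passage cells are vulnerable too, and I might see nothing wrong in the dish.

My first order, then, is more of the old compound. The project cells stay frozen while I thaw one karyotyped vial into two media that differ only in the inhibitor's maker. After at least three two-day passages, I will have about 55 G-banded metaphases from each read on coded slides.

With p as the euploid fraction and n as the metaphases read, my estimate of the loss is p_old − p_new, give or take 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new]. I will adopt the replacement only if it clears our injection cutoff and even the upper limit is tolerable. An unclear answer means reading more spreads.

Only then will I fix the clone number, at about six divided by the fresh euploid fraction, plus spares, assuming clones resemble the bulk culture. Each still needs karyotyping before injection.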